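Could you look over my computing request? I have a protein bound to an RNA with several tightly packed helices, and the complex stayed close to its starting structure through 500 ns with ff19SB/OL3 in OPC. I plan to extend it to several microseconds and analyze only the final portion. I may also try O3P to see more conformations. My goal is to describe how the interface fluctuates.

Budget for parallel ff14SB/OL3 replicas in SPC/E. A quiet 500 ns does not clear OPC, which can later disturb intricate RNA packing and, on slimmer evidence, protein binding. Plot native interface and tertiary contacts over the entire duration of both sets, treating losses unique to one as model dependent.

Keep production in fixed-charge water. Combined with ff19SB/OL3, O3P can disorder the protein well before a microsecond. If you try it, inspect long loops, chain ends and metal coordination before accepting its additional conformations as useful sampling.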